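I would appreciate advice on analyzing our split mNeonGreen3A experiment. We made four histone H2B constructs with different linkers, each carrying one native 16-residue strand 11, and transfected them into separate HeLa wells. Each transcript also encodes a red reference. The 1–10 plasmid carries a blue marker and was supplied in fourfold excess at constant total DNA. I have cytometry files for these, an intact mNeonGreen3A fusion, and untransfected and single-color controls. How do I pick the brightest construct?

Green signal in these files arises when the large fragment binds a tag and the completed barrel matures. It therefore reflects both how much tagged protein a cell makes and how well that tag complements. Your red reference lets you account for expression.

The native mNeonGreen3A strand becomes troublesome when it is repeated within one chain, where neighboring copies probably stick together. Each of your constructs has one copy, and in that form the strand can approach the intact protein's brightness. Keep it unchanged and use the ordinary ratio analysis.

First, correct background and spectral spillover with your untransfected and single-color controls. Next, select single, blue-positive cells whose red signal is clearly above background, applying the same gates throughout. Divide green by red for each cell and take the median for each construct. Divide that median by the corresponding value for the intact fusion to put all four on a common scale.

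Take the construct with the highest value, confirm the ranking in independent transfections, and check under the microscope that its signal follows chromatin.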